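Dear colleague,

Molecules often bind well only because something nearby holds them in position, and removing that support makes them look feeble.

Think of a floppy protein fragment that grips its partner through two short motifs. Purify it under denaturing conditions and the weaker motif can lose much of its hold, possibly because a little local structure never returns. Something that seemed safe to lose may have been contributing after all. Now to your plan.

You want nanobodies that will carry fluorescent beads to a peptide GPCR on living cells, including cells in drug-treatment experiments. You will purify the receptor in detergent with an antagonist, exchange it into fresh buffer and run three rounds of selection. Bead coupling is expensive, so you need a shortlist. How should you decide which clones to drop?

Your seemingly expendable element is the antagonist. Like that local structure, it may help to present the binding site, and staining untreated cells alone could eliminate useful carriers. The comparison is imperfect, though. The fragment needs gentler purification, whereas your support can be added during the assay.

Clones selected on apparently empty receptor sometimes bind its extracellular side on cells only with one particular ligand. Before dropping any, test each with vehicle, the very antagonist used in purification, an agonist and at least two other antagonists, including your experimental drugs. Preincubate for 30 minutes at 4°C with 10 µM ligand, or more for weak ones, and maintain saturation through the final reading. Shortlist each clone for the conditions in which it binds.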